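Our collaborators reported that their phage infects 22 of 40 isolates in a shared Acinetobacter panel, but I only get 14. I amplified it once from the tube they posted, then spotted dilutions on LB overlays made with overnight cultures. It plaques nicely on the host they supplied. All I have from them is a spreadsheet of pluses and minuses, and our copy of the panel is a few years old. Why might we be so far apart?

My best bet is that you are scoring different things. If they spotted only concentrated lysate and called any clearing a plus, their 22 may include isolates that the phage kills or thins without multiplying, through lysis from without, depolymerase or bacteriocins. Or they may have tested in broth, where some A. baumannii phages multiply on strains that look negative on lawns. Ask for their assay, titre, scoring rule, medium and temperature, and check that your own stock reaches about 10^9 PFU/ml.

Next, the panels may differ. Acinetobacter readily acquires capsule mutations and switches between opaque and translucent colonies, and old collections pick up labelling errors. Streak the disputed isolates from your earliest freezer stocks and test different colony types separately.

Lawn conditions could also hide weak positives, so try log phase cultures in 0.4% top agar with 5 mM each of calcium and magnesium chloride. One amplification is unlikely to have changed the phage, provided you used their host.

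To separate these quickly, spot 5 µl of neat to 10^-7 dilutions on the disputed isolates and supplied host, using both your usual and the modified lawns. Include any remaining original phage, and read at 6 hours and overnight, since regrowth can hide clearing. Clearing only at high concentrations, without individual plaques, points to scoring, while plaques only on modified lawns point to conditions. If isolates stay blank, request their current copies and test them beside yours.

Before calling an isolate without plaques resistant, grow it in broth with about 10^4 PFU/ml for three days, transferring 1:100 daily, then titre on the supplied host. Counts well above phage-only and bacteria-only controls show replication.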